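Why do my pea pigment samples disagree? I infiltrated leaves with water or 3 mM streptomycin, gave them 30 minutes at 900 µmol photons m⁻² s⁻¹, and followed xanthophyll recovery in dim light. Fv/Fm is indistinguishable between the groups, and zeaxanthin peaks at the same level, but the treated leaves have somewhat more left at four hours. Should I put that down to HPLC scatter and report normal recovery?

Your groups peak together and separate only during recovery, which points to slower epoxidation. Streptomycin can cause this without changing Fv/Fm, even though the epoxidase is nuclear-encoded. The action seems indirect, perhaps through stalled photosystem II repair, although the evidence is slim.

Test it before blaming scatter. Plot 100 × (zeaxanthin + 0.5 × antheraxanthin)/(violaxanthin + antheraxanthin + zeaxanthin) across recovery for each group, with enough replicates to detect about ten percentage points. If treated leaves consistently lag, report slower pigment recovery alongside unchanged Fv/Fm.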